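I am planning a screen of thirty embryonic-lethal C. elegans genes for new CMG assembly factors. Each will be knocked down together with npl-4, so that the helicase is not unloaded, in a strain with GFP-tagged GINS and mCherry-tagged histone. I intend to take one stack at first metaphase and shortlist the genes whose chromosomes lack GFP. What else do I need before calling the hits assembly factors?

Chromosomes that lack GINS at metaphase can have carried it earlier in the same cycle. SLD-2 activates CMG after GINS and CDC-45 are recruited, yet its depletion can leave little mitotic CMG under npl-4 RNAi. Your shortlist could therefore include activators.

Why would the signal vanish with unloading blocked? My best guess is that idle helicases fall apart, though it could also be that fewer complete ones are built.

Begin every recording at meiosis II:

1. Feed L4 worms the RNAi bacteria for 48 hours at 20 °C and verify depletion. For weak knockdowns, consider tagging the gene with GFP, using GFP RNAi with mCherry reporters, and checking that the green signal goes.
2. Film GINS and histone every 10 seconds at 24 °C, following each embryo from meiosis II anaphase through mitosis. Include npl-4 RNAi alone, with DNSN-1 depletion for failed assembly, and with SLD-2 depletion for failed activation.
3. Where GINS appears and later disappears, abandon the metaphase score and try scoring the female pronucleus's condensed chromosomes. Late decondensation with persistent GINS points to failed activation. Late decondensation without GINS suggests failed assembly, provided licensing is normal.
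4. Back an activation call with bound CDC-45 and reduced early EdU incorporation. Expect about a fourfold drop without SLD-2, remembering that low EdU fits either defect. To admit the label, dilute perm-1 RNAi bacteria 1 in 5 with the other feeding bacteria. Pulse for 10 minutes, but first verify the nominal 20 mM dose, which is 1,000 times that used on cultured cells.
5. Repeat in mcm-10 deletion worms to reveal partial redundancy. Losing both SLD-2 and MCM-10 prolongs the delay and cuts synthesis further, while GINS and CDC-45 still accumulate.

Validate the early score with known controls before using it on partial assembly defects. Sort your thirty genes by the full movies, and name none an assembly factor from metaphase alone.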